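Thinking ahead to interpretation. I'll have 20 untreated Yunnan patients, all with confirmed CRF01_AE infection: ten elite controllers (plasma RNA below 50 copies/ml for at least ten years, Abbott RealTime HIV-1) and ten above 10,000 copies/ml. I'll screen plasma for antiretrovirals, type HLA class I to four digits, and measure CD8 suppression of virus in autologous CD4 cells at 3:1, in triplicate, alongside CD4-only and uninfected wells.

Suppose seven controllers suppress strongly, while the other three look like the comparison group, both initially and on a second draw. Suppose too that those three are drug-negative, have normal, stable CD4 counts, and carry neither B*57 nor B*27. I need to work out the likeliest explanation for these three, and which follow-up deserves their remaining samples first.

The first question is whether these three are really controllers. Viral load assays were historically built around subtype B and rely on conserved primer and probe sites. However, Abbott RealTime targets conserved integrase sequence with a mismatch-tolerant probe and covers CRF01_AE. Hiding 10,000 copies/ml would require an error above 200-fold, sustained for a decade in three people with stable CD4 counts. That is unlikely, and the drug screen argues against undisclosed treatment.

The HLA result carries less weight than it might seem to. B*57 and B*27 were established as protective largely in European and African ancestry cohorts, and other alleles can restrict effective responses in Yunnan. Their absence does not exclude CD8 control.

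The suppression assay also relies on circulating cells being ready to act against the challenge virus. After years with very little antigen, effective CD8 cells can persist as resting memory and score poorly. A second draw would reproduce that state. Seven strong responses show that the assay works, but cannot exclude this limitation.

The likeliest reading is that these are true controllers with little circulating CD8 effector activity, probably because they harbour very little active, replication-competent virus. Whether that reflects earlier immune control or a defective virus needs testing. The existing CD4-only wells should be checked for cellular resistance at no sample cost. If growth is normal, CD4 cells should go first to proviral quantification and near-full-length sequencing, with the CD8 fraction saved for retesting after CRF01_AE peptide expansion. A second viral load platform has lower priority.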